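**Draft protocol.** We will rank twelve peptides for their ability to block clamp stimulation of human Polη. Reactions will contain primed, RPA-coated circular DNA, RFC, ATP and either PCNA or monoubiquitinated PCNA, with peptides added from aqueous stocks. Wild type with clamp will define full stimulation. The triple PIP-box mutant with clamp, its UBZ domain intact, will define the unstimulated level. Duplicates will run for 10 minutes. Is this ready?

**Comments.** The baseline assumes that an enzyme unable to bind a factor behaves as though the factor were absent. That can fail whenever the factor also occupies the substrate, since its burden remains after its benefit has gone.

Here the loaded ring probably hinders access to the primer. Your baseline will be too low, inflating the apparent stimulation, so a peptide that returns wild type exactly to its clamp-free rate would seem to leave some stimulation behind.

Polη without PIP boxes is inhibited by both clamps in this system. Its UBZ binds ubiquitin but cannot give stimulation without at least one PIP box. Revise the protocol as follows.

1. Define the unstimulated level with wild type and no clamp, with and without each peptide.
2. Give the mutant its own no-clamp lane, strong enough to show a decrease.
3. Divide each clamp lane's extended fraction by its matching no-clamp value.
4. Without peptide, require ratios above one for wild type, and accept ratios below one with both clamps for a mutant of normal basal activity.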